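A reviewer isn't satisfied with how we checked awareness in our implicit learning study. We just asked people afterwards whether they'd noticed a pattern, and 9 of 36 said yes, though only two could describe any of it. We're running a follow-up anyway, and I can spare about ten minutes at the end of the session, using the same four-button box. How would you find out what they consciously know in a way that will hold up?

I'd use a generation task with inclusion and exclusion instructions, the process dissociation approach reviewers usually expect. Ask your verbal question first, then explain that there was a sequence. Have people make 96 presses trying to reproduce it, guessing when unsure, and 96 trying to avoid it. Counterbalance the order, check they understand, and forbid immediate repeats (if your sequence has none) and simple runs like cycling along the buttons. Allow five minutes.

Score the proportion of generated triplets belonging to the trained sequence, using a matched untrained sequence as the baseline. More trained triplets under inclusion than exclusion indicates conscious control. Above-baseline production under exclusion suggests knowledge they can't control.

Spend the remaining time on recognition. Have them respond to 12 trained and 12 untrained six-item fragments, rating each on the four buttons from "sure new" to "sure old". Match the foils on location and transition frequencies. Fluent movement alone can make fragments feel familiar, so treat this as secondary, and drop it if time is tight.

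Preregister the scoring, and use an equivalence test or Bayes factor for any claim of no awareness, since a nonsignificant result won't establish that. Avoid resting your case on a subgroup who scored at chance, because measurement noise will put some aware people in it.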